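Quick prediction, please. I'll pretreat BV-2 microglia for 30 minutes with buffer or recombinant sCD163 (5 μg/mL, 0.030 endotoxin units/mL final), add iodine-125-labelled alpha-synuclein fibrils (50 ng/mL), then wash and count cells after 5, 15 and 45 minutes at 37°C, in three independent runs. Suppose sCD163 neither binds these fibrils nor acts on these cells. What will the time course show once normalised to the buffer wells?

If sCD163 affects neither the fibrils nor the cells, a difference would have to come from something else in the preparation, such as endotoxin. However, 0.030 EU/mL is roughly 3 pg/mL of lipopolysaccharide, thousands of times below the 10 to 100 ng/mL commonly used to activate BV-2 cells. With at most 75 minutes of exposure, that should not measurably alter uptake.

Raw cell-associated counts should therefore rise from 5 to 45 minutes along the same curve in both groups. Normalised to the buffer wells at each time point, the sCD163 values will form a flat line at about 1.0, or 100%, with only ordinary scatter among your three runs.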